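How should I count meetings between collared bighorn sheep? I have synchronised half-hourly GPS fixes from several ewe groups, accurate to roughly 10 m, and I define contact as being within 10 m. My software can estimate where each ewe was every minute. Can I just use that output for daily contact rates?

Fitted tracks need not pass through the recorded fixes. Smoothing each ewe separately can reveal rare meetings, yet push companions out of range for whole half hours. Those losses can exceed the gains, even when any close minute counts.

For every pair, compare daily raw contacts with daily half-hour windows containing a predicted contact. Tally rises and falls separately within and between groups, and inspect predicted distances at the raw contacts. Use the predictions to find rare links, but wherever group-mates lose contacts, report their raw rates too.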